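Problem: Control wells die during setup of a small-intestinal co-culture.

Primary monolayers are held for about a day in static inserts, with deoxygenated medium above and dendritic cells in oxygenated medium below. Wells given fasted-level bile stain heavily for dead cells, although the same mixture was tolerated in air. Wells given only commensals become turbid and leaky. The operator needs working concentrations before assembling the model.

Likely cause: These controls may each lack something protective. Hypoxia can make bile damaging, and commensals can overgrow without bile. Combined, they can leave the epithelium intact, so diluting each until it is harmless may discard a usable condition.

Remedy: Assemble the model now, with its final inoculum, dendritic cells and oxygen conditions. Run 0, 2, 4 and 8 mM bile salts, at 4:1 with phosphatidylcholine, both sterile and inoculated. Keep sterile 0 and 4 mM wells in air to reveal oxygen's contribution. Read live/dead staining, Lucifer Yellow permeability, basal cytokines and strain abundance by viability qPCR.

Judge wells containing both components against hypoxic wells containing neither, allowing for replicate variation. Adopt the passing dose closest to 4 mM, even if its single-component controls die. Do not lower it untested, since overgrowth may return.

If combined wells also fail: Verify that they received live bacteria, and check the bile concentration, because protection can fail by about 12 mM. The effect rests on little evidence, so confirm it for every donor and community.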